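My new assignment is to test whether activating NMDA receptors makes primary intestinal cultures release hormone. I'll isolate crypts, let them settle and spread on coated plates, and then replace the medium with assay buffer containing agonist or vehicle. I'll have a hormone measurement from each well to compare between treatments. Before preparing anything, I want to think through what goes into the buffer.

I should first put spare wells through the entire assay at 0 and 1.2 mM Mg²⁺, counting attached crypts before and after. Omitting magnesium unblocks NMDA receptors, but it can also make established crypts lift off rapidly. Integrins probably lose their grip, although cold washes or drifting pH might be to blame, so I'll match temperature, pH and handling. If only the zero wells shed crypts, I'll try the lowest concentration that keeps them attached, alive and secreting normally. If I must have none, I'll measure GLP-1 in GLUTag cells, which cope without it.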